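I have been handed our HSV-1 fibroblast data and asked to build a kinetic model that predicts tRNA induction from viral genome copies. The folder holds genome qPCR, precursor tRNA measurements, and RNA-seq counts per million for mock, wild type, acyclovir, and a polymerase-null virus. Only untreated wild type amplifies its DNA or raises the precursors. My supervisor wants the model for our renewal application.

Genome copies will fit nicely, but are they the right input? Both blocks also cut viral transcription by removing templates. I cannot tell a model driven by DNA synthesis from one driven by viral RNA amount.

I need an infection that pulls those apart. I will request a repeat that includes an ICP4-deficient strain, because it makes plenty of immediate-early RNA without copying its genome. If its genome qPCR stays flat while precursors rise, and a northern blot agrees, my model must allow induction without replication. If nothing rises, I learn little unless its RNA reaches inducing levels.

Counts per million won't support that comparison, since host shutoff varies between strains. We will spike equal masses of total RNA before ribosomal depletion, including the acyclovir samples, and verify stable rRNA. My alternative input will be viral reads divided by spike-in reads, times one million.

Even a good fit to that input would be a correlation. I will check it in independent infections, avoid assuming a threshold, and leave room for replication to contribute in normal infection.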